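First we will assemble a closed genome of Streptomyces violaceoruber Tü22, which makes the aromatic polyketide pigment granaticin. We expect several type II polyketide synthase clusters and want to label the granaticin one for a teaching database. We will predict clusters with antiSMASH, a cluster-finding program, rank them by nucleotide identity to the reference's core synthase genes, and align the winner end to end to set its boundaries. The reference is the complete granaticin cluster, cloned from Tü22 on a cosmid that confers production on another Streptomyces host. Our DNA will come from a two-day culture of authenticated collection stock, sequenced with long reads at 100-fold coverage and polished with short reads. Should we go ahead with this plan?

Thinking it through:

antiSMASH will recognise related type II synthases along with the one we want, including any spore pigment cluster, because their core genes are conserved. Ranking by similarity could mislead us if the reference came from a distant organism. Ours comes from Tü22 itself, so the true locus should be virtually identical at the nucleotide level, while paralogues should fall well behind. The end-to-end alignment will then test the tailoring, sugar and regulatory genes as well.

A cosmid carries whatever neighbouring DNA was cloned with the cluster, and its new host contributes metabolism of its own. Production therefore does not prove that every gene on the insert is needed, or that no outside gene helps. For a teaching label, though, we only need to locate the established complete cluster, and transferring its boundaries within the same strain does that without claiming a minimal gene set.

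Growing the culture also gives variants a chance to arise, and Streptomyces chromosomes can lose large stretches of their arms. Two days from authenticated stock leaves little opportunity for such a variant to take over. Even if the cluster had been lost, we would see no nearly identical, full-length match, so a different cluster could hardly pass unnoticed as the winner.

Sequencing brings its own errors, since GC-rich DNA can thin short-read coverage, and the terminal repeats of a linear chromosome can complicate closure. However, long reads at 100-fold coverage should readily assemble a region of a few tens of kilobases, and type II clusters lack the long repeated modules that trouble type I assemblies. A handful of residual base errors would shift identity by a fraction of a percent, far too little to reorder the candidates.

None of these concerns threatens the assignment, which rests on a functionally verified reference from the very strain we are sequencing. We can go ahead as planned, with high confidence of labelling the right cluster.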